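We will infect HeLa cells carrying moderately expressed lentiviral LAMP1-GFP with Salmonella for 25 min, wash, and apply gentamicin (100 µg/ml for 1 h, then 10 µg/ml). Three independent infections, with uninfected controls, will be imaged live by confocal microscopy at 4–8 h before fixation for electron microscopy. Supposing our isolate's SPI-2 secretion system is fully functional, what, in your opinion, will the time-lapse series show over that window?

The design suits the question. A 25 min infection gives reasonably synchronous invasion, the high gentamicin dose kills extracellular bacteria, and the lower dose prevents their regrowth while sparing those inside cells. Over the next few hours, the Salmonella-containing vacuoles acquire LAMP1, acidify and induce SPI-2. Effectors including SifA, PipB2, SseF and SseG then recruit late endosomal membrane and draw it out along microtubules. Imaging at 4–8 h covers the main period of this remodelling.

One might ask whether lentiviral delivery and constant LAMP1-GFP expression alter the endosomes enough to change that behaviour. To do so, the reporter would have to disrupt membrane supply or motor recruitment across the population. Very heavy expression can enlarge or cluster lysosomes, but expression here is moderate, and LAMP1 is already an abundant resident of these membranes. The vector does not replicate, and Salmonella-induced tubules also form in unmodified HeLa cells, where they stain for endogenous LAMP1. The uninfected controls carry the same reporter and supply the baseline. The labelling is therefore no reason to expect a different outcome.

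I expect the series to show LAMP1-positive vacuoles, mostly near the nucleus, sending out Salmonella-induced filaments. At about 4–5 h, these should be relatively sparse and highly dynamic, extending, retracting and branching over seconds to minutes. By 6–8 h they should be longer, more numerous and more stable, often reaching tens of micrometres, while the vacuolar bacteria multiply. Timing will vary between cells, and a minority will contain cytosolic bacteria with few or no filaments. Uninfected cells should show moving puncta and only occasional short tubules. In all three infections, the dominant picture should be a growing, gradually stabilizing LAMP1-GFP tubular network connected to the bacterial vacuoles.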